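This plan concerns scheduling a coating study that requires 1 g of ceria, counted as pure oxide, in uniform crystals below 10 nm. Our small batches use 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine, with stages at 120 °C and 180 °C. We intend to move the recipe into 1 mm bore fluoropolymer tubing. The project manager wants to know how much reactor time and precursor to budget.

Any schedule depends on the channel staying clear, and precursor pumped alone would clog it. We will therefore budget for a water co-feed that boils freely, since its vapor appears to keep the reaction droplets traveling.

1. An unheated tee will receive precursor at 2 mL/min and water at 1.5 mL/min. Both heated zones and the cooler will be 3 m long. We will fit no pressure regulator, and will fasten the outlet in a vented collector, shielded inside the hood.
2. The ceiling on output is 0.05 mmol/mL × 2 mL/min × 172 mg/mmol, or 17.2 mg/min. We will provisionally assume 16 mg/min of washed powder, about four-fifths of it oxide.
3. One gram then requires roughly 80 minutes and 160 mL of precursor, plus startup. Small batches would take about twenty times longer.
4. Because fouling over long runs is unknown, we will revise the booking using timed fractions and thermogravimetry.
5. Diffraction and microscopy will verify size before coating begins. We anticipate about 6 nm, larger than batch crystals but within specification.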